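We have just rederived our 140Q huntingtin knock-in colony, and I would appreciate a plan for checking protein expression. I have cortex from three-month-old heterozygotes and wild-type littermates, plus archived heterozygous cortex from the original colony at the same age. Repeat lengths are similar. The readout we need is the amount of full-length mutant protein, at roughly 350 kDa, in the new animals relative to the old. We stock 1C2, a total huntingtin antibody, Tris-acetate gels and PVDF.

Your usual supplies are suitable. The occasion for changing them is a direct blot of exon 1-sized huntingtin at endogenous levels, which 1C2 can miss and PVDF can lose. That calls for mEM48, nitrocellulose and a repeat-matched exon 1 control. You are measuring the full-length protein, which 1C2 detects and PVDF retains, so proceed normally.

1. Homogenize the cortex in cold RIPA with protease inhibitors, clear the lysates and measure protein concentration. Prepare archived and new tissue together.
2. Run a dilution series of one heterozygous sample to find a load within the linear range of detection.
3. Heat equal amounts in reducing LDS sample buffer at 70 °C for ten minutes. Load duplicate 3-8% Tris-acetate gels, placing both colonies and wild type on each, and run long enough to separate mutant from normal huntingtin.
4. Activate the PVDF in methanol and use a cooled wet transfer suited to large proteins. Record a total protein stain.
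5. Block, then probe one membrane with 1C2 and the other for total huntingtin at your established dilutions. Wash, add secondary antibody, wash again and image without saturation.
6. Divide each full-length mutant signal by its lane's total protein signal. Express the result relative to the mean of the archived samples on that membrane, treating each mouse as one replicate.

Expect 1C2 to show a high band in heterozygotes, with little or nothing at that position in wild type. The total huntingtin antibody should show a close doublet in heterozygotes, with the mutant form above the normal one.

Laboratories do not all get the same performance from these reagents, so confirm that pattern with your archived and wild-type samples first. If it holds, you can take the comparison between colonies at face value.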